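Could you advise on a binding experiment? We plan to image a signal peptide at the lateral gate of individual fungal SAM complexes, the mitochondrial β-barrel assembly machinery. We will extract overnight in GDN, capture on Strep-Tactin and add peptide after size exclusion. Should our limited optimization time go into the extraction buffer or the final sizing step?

Your binding site will spend a night outside its membrane before it sees any peptide. A surface built to grip a protein partner can, once exposed, grip another copy of itself. SAM does this through its barrel edge strands, forming inverted dimers with open gates. You could credit the peptide with opening the gate, or miss binding because the site is obstructed. Better sizing would only discard the paired material.

Work on extraction, then. Include 200 mM arginine from solubilization through the washes and elution, rechecking the pH, and leave it out of size exclusion, before the peptide goes in. It enriches single complexes, probably by loosening nonspecific contacts. Compare preparations with and without it by blue-native PAGE after concentration. Should you need alternatives, a thermal unfolding and aggregation screen can nominate them, but each must pass that same comparison when added at extraction.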